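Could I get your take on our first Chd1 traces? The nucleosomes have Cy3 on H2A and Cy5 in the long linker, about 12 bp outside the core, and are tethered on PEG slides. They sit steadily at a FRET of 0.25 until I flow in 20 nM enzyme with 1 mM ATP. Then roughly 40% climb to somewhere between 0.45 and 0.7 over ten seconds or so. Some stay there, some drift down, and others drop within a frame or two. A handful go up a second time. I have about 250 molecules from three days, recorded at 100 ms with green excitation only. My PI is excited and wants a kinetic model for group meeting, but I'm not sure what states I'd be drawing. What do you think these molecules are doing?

My best bet is that the larger rises are real sliding. Chd1 moves nucleosomes toward the long linker, which pulls your Cy5 toward the core and raises FRET, though binding alone might give the smaller ones. The dye can then pass its closest approach to Cy3 and travel on around the octamer, so a slow fall could mean either continued sliding or reversal.

The sudden drops need sorting by where they land. Those reaching the donor-only level are probably Cy5 bleaching, or blinking if they recover. Those landing near 0.25 or above could be DNA unwrapping or rapid backsliding, and second rises from there may be repeated remodelling. They could also be failed attempts, with Cy5 catching as it enters the tightly wrapped core and the DNA slipping back. Not every construct does this, so check by running a native gel time course of yours beside an unlabelled version. If yours shifts less, don't read the resets as natural Chd1 reversals.

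Some of the spread in peak height probably comes from Cy3 sitting on either H2A, so keep molecules with one donor bleaching step and check whether starting FRET predicts the peak. A 40% response is reasonable.

Next time, alternate green and red excitation to identify dark Cy5, with 2 mM Trolox and an oxygen scavenger. Run enzyme without ATP and with AMP-PNP to see what binding and unwrapping do alone, and credit hydrolysis only with rises and resets beyond those. Then try about 10 µM, 100 µM and 1 mM ATP, since a rise driven by translocation should slow at low ATP. Prebinding Chd1 and flowing in ATP alone will test whether second rises need a new enzyme.

To separate overshoot from reversal, measure nucleosomes assembled with the dye 5, 10, 15 and 20 bp further inward. If that calibration is ambiguous, or the label impairs sliding, move Cy5 to the short end, where sliding should initially just lower FRET.

I wouldn't draw states yet, because a hidden Markov fit will chop smooth ramps into steps. For group meeting, show example traces, the fraction in each class by day, a heat map aligned to the start of the rise, and distributions of lag and rise times. A working scheme of waiting, inward movement and an unresolved later phase is defensible, with the binding and dye controls flagged as pending.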